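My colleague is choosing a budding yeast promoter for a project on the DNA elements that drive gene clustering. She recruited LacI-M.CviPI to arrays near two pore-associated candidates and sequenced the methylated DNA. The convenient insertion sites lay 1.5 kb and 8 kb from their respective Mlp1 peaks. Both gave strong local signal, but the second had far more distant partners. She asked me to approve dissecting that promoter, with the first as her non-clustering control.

I would hold off, because her control may cluster just as well. An array 1.5 kb from a pore anchor is probably too constrained to sample widely, and can yield several-fold to over tenfold fewer distant partners than one at 8 kb. Good local signal does not exclude this. She should rebuild the first strain with its array 7–9 kb from the nearest Mlp1 peak on either side, then map both strains together. If the gap persists at matched distances, she has grounds for choosing between the promoters.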